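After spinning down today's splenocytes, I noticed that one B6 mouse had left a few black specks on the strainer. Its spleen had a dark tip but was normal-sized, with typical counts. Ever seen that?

That sounds like splenic melanosis, a well-known and harmless finding in C57BL/6 and other pigmented mice. Melanin-containing cells collect in the capsule and trabeculae, often at one end of the spleen, and the pigmented connective tissue stays on the strainer as black specks. With a normal-sized spleen and typical counts, I'd use the cells as planned and keep the mouse in the analysis.

If you want to check any remaining tissue, there are three appearances to distinguish.

1. Melanosis is a flat, sharply black or charcoal patch with normal texture, and its color doesn't rinse out.
2. A small hemorrhage or congested area is dark red to purple, and usually sheds red color when mashed in buffer. It can come from handling during dissection.
3. An infarct is much less likely, and tends to be wedge-shaped with a different texture, turning pale or shrunken with age.

Histology is only worth doing if you also see nodules, enlargement or sick animals. In that case, fix a piece in formalin and ask for H&E, with Fontana-Masson for melanin and Perls' stain for iron.

For today, pass the suspension through a fresh 40 µm strainer if any specks got through, especially before sorting, and note the finding against the mouse ID. There's no need to trim dark tips in future, since that would bias your total counts.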